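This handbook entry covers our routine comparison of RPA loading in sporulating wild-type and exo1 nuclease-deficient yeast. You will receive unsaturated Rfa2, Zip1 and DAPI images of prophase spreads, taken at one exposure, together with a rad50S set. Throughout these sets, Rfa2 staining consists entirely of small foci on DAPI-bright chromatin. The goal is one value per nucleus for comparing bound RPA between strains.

A quick total would overstate chromosomal RPA if large clumps lay in DAPI-poor regions, as often happens with low Red1. These spreads contain only chromosomal foci, so measure them normally.

1. Outline each Zip1-positive nucleus whole, because there are no clumps to exclude.
2. Sum Rfa2 and subtract area times background per pixel, because larger spreads collect more background.
3. Compare strains against rad50S, because it shows the signal without resection.
4. Report the values as bound RPA, because tract length requires a Southern blot.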